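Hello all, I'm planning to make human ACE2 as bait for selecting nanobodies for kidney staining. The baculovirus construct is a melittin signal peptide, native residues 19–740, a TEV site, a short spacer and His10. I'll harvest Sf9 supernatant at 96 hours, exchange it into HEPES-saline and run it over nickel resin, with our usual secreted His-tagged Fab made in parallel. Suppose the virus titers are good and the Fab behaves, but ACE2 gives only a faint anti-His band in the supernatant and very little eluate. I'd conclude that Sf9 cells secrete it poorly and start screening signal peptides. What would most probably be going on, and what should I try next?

Good titers and a well-behaved Fab make a general failure of infection, buffer exchange or resin unlikely. Poor secretion remains possible, but the blot and the column both depend on the His tag. They would fail together if abundant ACE2 had lost its tail.

This construct offers two routes to that loss. Residues 19–740 include the protease-sensitive stretch near the membrane where ACE2 is naturally shed, and by 96 hours lysing cells are releasing proteases. One cut there would remove the tag and leave nearly the whole ectodomain intact. The Fab lacks that sequence, so its survival offers little reassurance.

Native ACE2 is also an active carboxypeptidase, working well near the mildly acidic pH of insect medium, and the tag sits at an exposed C terminus. Polyhistidine is not its preferred substrate, but the exposure is long. A yield of 5 mg/L would be about 60 nM enzyme. Assuming an efficiency of only 1,000 per molar per second, roughly a thousandth of that for a good substrate, two days would allow about ten cleavages per tail. That rate is illustrative, but it shows that even feeble trimming could erase His10, with almost no shift on a gel.

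The likeliest explanation is therefore that ACE2 is secreted reasonably well and passes through the column without its tag. Confidence is moderate for tag loss and lower for which protease is responsible. Changing the signal peptide would cure neither route.

The next step is to blot the supernatant, flow-through, eluate and cell pellet with an antibody against the ACE2 ectodomain. A strong band near 90 to 100 kDa in the flow-through, with little anti-His signal, would support tag loss. In that case, move His10 and the TEV site to the N terminus, just after the melittin peptide, which addresses both routes and preserves the native active site for selection. Screen signal peptides only if ACE2 itself proves scarce in the medium.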